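A protein that stays in water during detergent extraction is easily written off as lacking a lipid anchor. Yet anchored proteins partly stay there too when clumped, probably because the lipid is tucked inside. Unfolding them first sends nearly everything into the detergent.

Similarly, antibodies detect the purified bacterial glycolipid lipoarabinomannan more sensitively after mild alkali, probably because esters covering their sites are removed. Both tests register only what is exposed.

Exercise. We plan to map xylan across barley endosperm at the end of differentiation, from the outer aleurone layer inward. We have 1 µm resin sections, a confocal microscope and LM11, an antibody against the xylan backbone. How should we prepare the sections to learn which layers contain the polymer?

Solution. Presence is being judged through one site, and wherever that site is covered, the target will seem missing. The backbone corresponds to the hidden anchor, and its side groups to the glycolipid's esters, so heavily decorated layers could be scored as xylan-free.

In differentiated oat, even removing arabinose branches with arabinofuranosidase leaves three to four layers beneath the aleurone nearly blank. They label strongly after NaOH, probably through loss of acetyl groups. Barley needs its own test. Swell sections in 2 M urea for 30 minutes, wash, and pilot 0.1 M NaOH for 30–60 minutes. Wash to neutrality, label, and compare each layer with adjacent enzyme-treated and buffer-treated sections before interpreting any blank.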